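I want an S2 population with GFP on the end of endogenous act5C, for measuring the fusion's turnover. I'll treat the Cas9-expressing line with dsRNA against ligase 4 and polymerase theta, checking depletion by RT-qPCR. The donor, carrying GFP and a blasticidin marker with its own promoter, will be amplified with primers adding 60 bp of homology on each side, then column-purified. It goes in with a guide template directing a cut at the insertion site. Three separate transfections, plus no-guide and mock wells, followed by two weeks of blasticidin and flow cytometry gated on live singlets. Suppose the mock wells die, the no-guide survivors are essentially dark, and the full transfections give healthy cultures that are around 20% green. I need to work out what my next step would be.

Let's suppose our eventual turnover number is wrong, and work backwards to what these controls could have missed. Dead mock wells show that selection works, and dark no-guide survivors show that fluorescence depends on cutting. They also show that resistance can arise without tagging, as we would expect from a marker with its own promoter. More blasticidin therefore won't reliably remove the dark 80%.

Could the 60 bp arms be recombining too poorly? That length is workable in S2 cells, especially with both end-joining routes depleted. To block us, correct tagging would have to be so rare that we couldn't recover the cells. At 20% green, a million cells contain about 200,000 candidates, so longer arms would solve nothing we need solved.

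What the controls can't see is the exact product. A guide-dependent insertion could have an imperfect junction, or yield some free GFP whose lifetime we would mistake for the fusion's. Still, bright, guide-dependent fluorescence under these conditions is most simply explained by in-frame tagging of act5C. Aberrant products would need to contribute a substantial share of the signal to mislead us, which is unlikely and easy to check.

Our next step is to sort the GFP-positive live singlets, keeping the three transfections as separate pools and collecting the main positive population rather than only its brightest tail. We expand them, sequence PCR products across both junctions using primers outside the arms, and run an anti-GFP blot, expecting a band near 69 kDa with little free GFP at 27 kDa. Once the green fraction holds steady over several passages, we can measure the fusion's turnover, allowing for dilution by cell division. There is no reason to redesign the donor or repeat the transfections.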